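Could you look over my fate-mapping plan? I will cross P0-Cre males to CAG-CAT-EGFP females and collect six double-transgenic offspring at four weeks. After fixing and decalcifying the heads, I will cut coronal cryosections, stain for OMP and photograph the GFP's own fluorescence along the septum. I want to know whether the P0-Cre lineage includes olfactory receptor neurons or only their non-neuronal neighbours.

Add a P0-Cre × ROSA26-lacZ cross. At four weeks, native CAG-CAT-EGFP fluorescence misses receptor neurons that amplified β-galactosidase staining reveals, even while neighbouring cells glow. Promoter silencing and faint GFP are both unproven explanations.

Stain the lacZ sections with anti-β-galactosidase and tyramide amplification, alongside OMP. Set thresholds on identically processed Cre-negative tissue, and search many labelled patches, since positive neurons may be sparse. This recovers missed neurons, though not necessarily all.

Labs differ on this result, so also count labelled OMP-positive cell bodies by native GFP and tyramide-amplified anti-GFP on adjacent sections from several mice, with Cre-negative controls. Amplify if that finds clearly more. Similar positive counts make amplification unnecessary, although partial silencing remains possible either way. Two blanks cannot establish absence.

Before trusting a negative, confirm that early ubiquitous Cre labels nearly all these neurons at four weeks. That tests expression, so a late or inducible driver would also need recombination validated at its own stage, with ROSA26 alongside.

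Score the neurons from the lacZ cross, and report positives as a history of P0-Cre activity.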